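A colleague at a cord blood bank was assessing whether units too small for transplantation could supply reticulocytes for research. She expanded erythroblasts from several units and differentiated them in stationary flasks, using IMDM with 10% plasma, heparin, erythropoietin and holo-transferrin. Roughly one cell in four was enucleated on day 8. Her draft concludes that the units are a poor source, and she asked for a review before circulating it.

The draft blames the units for something the basal medium may be causing. IMDM departs from blood in its nutrients and salts, and it can restrain terminal differentiation despite 10% plasma. For adult cells, human plasma-like medium (HPLM) can roughly double day 8 enucleation while increasing cell numbers. HPLM also supports cord erythroblasts, but the evidence is narrow, and she should measure the size of any gain herself.

She should seed at least three units in both bases at the same density. Each culture should get 500 µg/mL holo-transferrin, 3 U/mL erythropoietin and 2% human serum, with fresh medium on days 3 and 6. HPLM requires no further supplements.

The units should then be judged on day 8 reticulocytes per input cell, calculated as viable count × enucleated fraction ÷ number seeded. She should score CD235a-positive, DRAQ5-negative cells, discard expelled nuclei below about 7 µm from counts, and inspect cytospins. For now, the draft can claim only low day 8 enucleation in IMDM, with the base a likely limitation.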